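It is tempting to blame a dead reagent when a radical meant to amplify magnetic resonance signals does nothing for fungal cell walls. Grind the fungus in the same solution, though, and the signals can soar. Soaking probably never brings the radical close to the compact wall polymers.

A gene can similarly appear silent in the jaw of an intact mouse embryo, yet prove active in frozen slices, possibly because the staining probes struggle through dense tissue. Both blanks may say more about the way in than about what lies within.

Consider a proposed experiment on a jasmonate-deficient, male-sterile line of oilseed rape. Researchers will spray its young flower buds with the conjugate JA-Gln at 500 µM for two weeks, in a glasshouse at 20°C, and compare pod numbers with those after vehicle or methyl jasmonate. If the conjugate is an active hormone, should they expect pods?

Spraying is the equivalent of soaking, and the anthers are the buried tissue. Even an active compound might give no pods and be written off. In the related Arabidopsis, methyl jasmonate sprays restore fertility well, jasmonic acid badly, and the proven hormone JA-Ile scarcely ever, probably because closed buds exclude it. For rape, that is a suspicion to check.

The check is to spray six or more plants with 500 µM JA-Ile beside both controls, housing the methyl jasmonate group apart. Finding conjugate in whole flowers is no substitute. If JA-Ile fails, ground or sliced buds obviously won't set seed, but dosing inside living ones is worth trying. Failure of JA-Gln counts as evidence only where identically applied JA-Ile succeeds.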